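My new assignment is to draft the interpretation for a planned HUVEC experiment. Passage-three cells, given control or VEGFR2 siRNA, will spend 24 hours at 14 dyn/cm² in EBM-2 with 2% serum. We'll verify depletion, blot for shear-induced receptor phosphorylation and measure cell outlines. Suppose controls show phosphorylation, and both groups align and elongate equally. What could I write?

I'd be turning a negative result from a single background into a statement about the cell. Yet what a system can do without may depend on what it's sitting in, and seeing a component switch on doesn't show that the outcome relies on it. My background is EBM-2, and the phosphorylation blot could falsely reassure me into writing that VEGFR2 is dispensable altogether.

In fact, this is the expected result in low-serum EBM-2. In M199 the same knockdown suppresses alignment and elongation, even without growth supplements. The reason is unknown.

I could therefore write only "no requirement detected in EBM-2 with 2% serum". Before saying more, I'll ask for control and knockdown cells in both bases, matched for donor, at 2% serum and 15 dyn/cm². Tie-2 is needed in both, so its knockdown will be the positive control, and we'll test directly whether medium changes the VEGFR2 effect.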